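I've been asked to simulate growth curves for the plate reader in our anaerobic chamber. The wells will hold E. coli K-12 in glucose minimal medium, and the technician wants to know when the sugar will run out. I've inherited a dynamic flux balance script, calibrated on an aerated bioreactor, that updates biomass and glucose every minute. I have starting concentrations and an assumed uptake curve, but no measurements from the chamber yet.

I should set growth-associated ATP maintenance near zero and non-growth-associated maintenance near 20 mmol/gDW/h when I switch oxygen off. That nearly constant total suits fermentation. The aerobic total approaches 70 in fast growth, because it soaks up whatever surplus ATP the model credits to the cell. Keeping it would make my curves rise too slowly.

I'll remove the maintenance ATP, water, ADP, phosphate and protons from the biomass reaction together, sparing building-block ATP, and put 20 on the maintenance reaction's lower bound. That already pays for protein polymerization, so none of the old charge goes on top.

The tail of each curve worries me. At about 2.5 ATP per glucose, maintenance alone takes roughly 8 mmol glucose/gDW/h, so I won't believe time steps where uptake falls near that.

I'll vary both parameters and give the technician a window of times. Not every lab finds this pattern, so I'll also ask for glucose, acetate, ethanol and formate measurements from the first plate to check it.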